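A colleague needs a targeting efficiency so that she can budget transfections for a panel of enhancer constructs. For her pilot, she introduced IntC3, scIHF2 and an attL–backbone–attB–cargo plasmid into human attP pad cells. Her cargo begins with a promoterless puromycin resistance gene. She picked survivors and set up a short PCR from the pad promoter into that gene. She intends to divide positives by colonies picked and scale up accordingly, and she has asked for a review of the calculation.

The numerator could be zero even if targeting worked. Her PCR assumes that attP joins attB, as it does in phage integration. With attL also on the donor, IntC3 tends to use attL and insert the plasmid intact. Her primers would then lie a whole backbone apart, too far for a short PCR.

She should redraw the allele, starting at the donor's attL and going once around. The exchange regenerates attP and attL, with no attR, to give pad promoter, attP, backbone, unreacted attB, cargo, attL, pad reporter.

That drawing also puts her selection in doubt, because the puromycin gene is no longer beside the pad promoter. I would give the marker its own promoter before building the panel. Counting resistant or color-switched colonies is no substitute for genotyping, since neither trait reveals the route and well over half may fail verification.

On her existing DNA, she should pair the promoter primer with a backbone primer, and a primer at the cargo's far end with one in the reporter. She should also draw whole-plasmid attB insertion and backbone-free insertion. Her original PCR detects both, and a backbone-to-reporter reaction separates them. Positives need subcloning, sequencing of both junctions, internal PCRs and a copy-number Southern using a fragment that runs into the genomic flank. Only then should she calculate a yield for each route.

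If the panel requires attB entry, she should delete attL and repeat the pilot. If bacterial DNA would disturb the enhancer readout, she must budget for Cre or Flp excision and its confirmation.

I would treat attL entry as likely rather than certain, as it has been examined in few conditions. Should all n independent clones agree, she can report 0.05^(1/n) as the one-sided 95% lower limit on that route's share. A different pad location, integrase or cofactor setup calls for another check.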